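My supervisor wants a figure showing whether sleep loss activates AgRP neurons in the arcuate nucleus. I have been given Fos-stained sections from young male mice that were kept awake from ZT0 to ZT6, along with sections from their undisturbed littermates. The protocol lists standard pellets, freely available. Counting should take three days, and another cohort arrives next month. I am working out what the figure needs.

A quick count could credit sleeplessness with activation caused by hunger. Even beside pellets, these mice can end up about 5% lighter. That may not happen in every lab, and appetite varies too, so next month I'll first measure consumption and compare ZT6 weights with two days of ZT6 baselines.

Weight loss would call for fasted littermates free to sleep, or supplemental feeding with diet-matched controls, since pair-feeding misses the cost of waking. Extra eating would call for matched rations or no food for either group, and wouldn't prove their energy needs were met.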